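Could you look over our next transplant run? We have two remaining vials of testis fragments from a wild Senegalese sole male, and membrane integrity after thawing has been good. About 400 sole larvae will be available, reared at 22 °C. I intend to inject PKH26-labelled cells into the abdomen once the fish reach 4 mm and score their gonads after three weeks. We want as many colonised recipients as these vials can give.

Most people would start with the smallest injectable larvae, hoping to get ahead of immune rejection. In sole, that choice is likely to leave only about one recipient in ten colonised, or fewer. Waiting until metamorphosis begins raises this to around one in four.

Keep both vials frozen until approximately ten days after hatching. Inspect larvae each morning beforehand, and inject those near 5.2 mm that are just starting to transform. Do not wait for full settlement, when incorporation is poor again. The peak is only loosely mapped, so record stage and outcome for each batch.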